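Dear colleague,

Two wells with equal fluorescence from a reporter virus might persuade a hurried reader that an antiviral did nothing. But cells that the virus fuses and kills stop fluorescing, so the untreated well can hold much more infection than it shows. More generally, when severe injury abolishes the evidence of injury, a count misses precisely the cells that suffered most.

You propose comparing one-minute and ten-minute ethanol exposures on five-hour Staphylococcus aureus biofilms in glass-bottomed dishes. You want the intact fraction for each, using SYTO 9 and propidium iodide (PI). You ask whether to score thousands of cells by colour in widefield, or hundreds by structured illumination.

Your evidence of injury is perishable too. Red staining requires nucleic acids, and a cell that has lost them is your counterpart of the dark infected cell. If longer exposure empties more cells, ten minutes could seem no better than one.

There is a difference that changes the remedy. The virologist must search for dark cells, whereas yours may be hiding among the green. SYTO 9 also attaches near the membrane, where PI fails to replace it, so apparently empty cells can become rings that widefield cannot tell from healthy cells. Other groups' findings are mixed, so establish whether yours do this.

Take the structured illumination route, with untreated and killed controls, and view the channels separately. Count green interiors without PI (I), red interiors (R) and hollow green rings (H). Unless PI commonly coats intact cells, colour alone gives just an upper bound, so report I/(I+R+H), measuring H separately for each exposure.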